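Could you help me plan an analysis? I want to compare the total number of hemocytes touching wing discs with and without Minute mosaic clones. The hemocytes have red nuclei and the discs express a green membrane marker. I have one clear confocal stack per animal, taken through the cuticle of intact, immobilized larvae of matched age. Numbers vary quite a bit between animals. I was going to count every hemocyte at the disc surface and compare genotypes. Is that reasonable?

Yes. The complication with such counts comes when discs are dissected and processed. There, loose cells obscure recruitment until about three or four mild 10-minute washes remove them, while forceful washing removes the recruits too. Better retention on competing discs becomes the readout. Experience with that varies across labs, so test a range of washes if you ever move to dissected material.

Your stacks come from intact larvae, and you want total contacts. No cells have been gained or lost through dissection or rinsing, and lightly attached ones belong in your answer. Carry on as you intended:

1. Define contact by one distance from nucleus to disc surface, and apply it throughout.
2. Hide the genotypes and count every qualifying cell in three dimensions.
3. Record disc surface area in case the groups differ in size.
4. Treat each larva as a replicate, and use a model that tolerates scattered counts, such as negative binomial regression.
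5. Report hemocytes contacting each disc in vivo, with the ratio between genotypes and its confidence interval.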